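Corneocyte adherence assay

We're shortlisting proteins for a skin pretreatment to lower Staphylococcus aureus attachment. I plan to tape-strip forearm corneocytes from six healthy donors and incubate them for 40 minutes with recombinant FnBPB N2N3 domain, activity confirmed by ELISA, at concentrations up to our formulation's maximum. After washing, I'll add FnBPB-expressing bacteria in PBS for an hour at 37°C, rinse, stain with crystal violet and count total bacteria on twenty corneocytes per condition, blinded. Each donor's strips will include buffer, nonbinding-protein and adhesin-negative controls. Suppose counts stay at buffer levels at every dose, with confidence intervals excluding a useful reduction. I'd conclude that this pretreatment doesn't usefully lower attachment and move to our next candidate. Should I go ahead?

Crystal violet stains bacteria regardless of species or how they attached, so our count includes FnBPB-dependent binding, binding by other routes and the donor's own flora. We need to consider whether those extras could flatten a real reduction.

Resident cocci would look like S. aureus, but healthy forearm is sparsely colonised. At a rough estimate of thousands of organisms per square centimetre, spread over roughly a hundred thousand corneocytes, we expect well under one per cell. Stained debris or pigment might add some miscounts, but these would also appear in the adhesin-negative control. The gap between that control and buffer already shows us, for each donor, how much attachment depends on FnBPB.

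Could the protein block sites while adding signal of its own? A bound domain is far too small to be counted as a coccus, and washing leaves little free protein to clump bacteria. If the coating recruited as many bacteria as it excluded, that would be a real failure of the pretreatment. Growth is also unlikely to erase a difference during an hour in PBS.

Next, we can ask whether the protein had a fair chance. The ELISA makes a dead preparation unlikely, although it doesn't prove that corneocyte sites become saturated. The domain might wash off, lose out to bacteria carrying many adhesins, or leave other ligands available. Those possibilities would matter if we were claiming that FnBPB plays no part in attachment. Our claim is only about a pretreatment, which has to stay put and compete at a dose we can formulate, and we are testing up to that limit.

I would go ahead as planned. With the existing controls behaving as expected and the intervals excluding a useful reduction, I am fairly confident that the risk of discarding an effective pretreatment is low, and moving to the next candidate is reasonable.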